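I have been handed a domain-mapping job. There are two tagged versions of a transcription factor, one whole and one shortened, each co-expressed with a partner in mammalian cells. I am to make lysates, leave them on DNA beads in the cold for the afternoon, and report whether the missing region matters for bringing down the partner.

A faint partner band could just mean that my shortened bait degraded on the rotator, because cold and our cocktail may not stop the proteasome. I'll add fresh MG-132, 20 µg/mL, to every lysate and binding buffer. Support for that dose is slim, so I'll first blot whole reactions before and after incubation, with drug or DMSO alone. Both baits and the partner should keep nearly all their signal. Then, using a DNA site that supports the interaction, I'll compare bound partner relative to its own input, since each construct could shift partner levels.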